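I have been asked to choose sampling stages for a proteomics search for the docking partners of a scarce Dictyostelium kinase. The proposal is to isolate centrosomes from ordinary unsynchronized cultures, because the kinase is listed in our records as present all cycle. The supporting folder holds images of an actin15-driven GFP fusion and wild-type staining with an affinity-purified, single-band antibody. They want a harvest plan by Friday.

I will recommend filming an endogenous knock-in before we commit to any harvest. The plan depends on interphase residence, which neither image set establishes. Overexpression can hold a transient kinase at the centrosome, while the antibody might see a permanent protein of similar size. They could agree and both be wrong. Cross-reaction is only my hypothesis, so I will stain depleted cells if feasible.

If the kinase stays five minutes in an eight-hour cycle, only about one centrosome in a hundred will carry it. We would mostly purify the wrong stage.

I need mNeonGreen inserted at the end of the native coding sequence, with no added promoter, verified by genomic PCR. A dim line gets a tandem tag, because stronger expression would revive the doubt. After comparing growth, development and mitotic duration with the parent, I will film with red tubulin every 15 seconds and time arrival and departure against microtubule breakdown, anaphase and cytokinesis.

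Friday's plan will have two branches. Continuous signal justifies unsynchronized cultures, whereas a brief window requires enriching for that stage.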